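Dear Anjali,

Keep only the moments when a rat's navigation neurons fire hardest, and their joint activity traces a clear doughnut shape. Do that to a simulation without brain rhythms and the shape is poor, probably because its busiest moments are noise. Pick moments randomly and the ranking flips. Identical handling, then, can flatter one subject and obscure another.

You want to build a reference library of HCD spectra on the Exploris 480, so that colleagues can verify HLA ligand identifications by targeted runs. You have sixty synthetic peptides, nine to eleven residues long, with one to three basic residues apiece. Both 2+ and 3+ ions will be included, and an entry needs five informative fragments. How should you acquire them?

Your ions are the differing subjects, and one collision energy would be the identical handling. At the default, NCE 30, many 3+ entries could lose their long fragments and be labelled unverifiable. The analogy can't say which, but counting residues helps.

When charge outnumbers arginines, lysines and histidines, wherever they sit, the best energy can be in the mid-teens, probably because the unheld proton assists cleavage. It may be ten below the same peptide's 2+ value, though that is no fixed correction. Several specific fragments can be abundant that low, so don't compromise on the twenties. Infuse mixtures with separate isolation windows, sweep each charge state from 4 to 42 in steps of 2, and maximize the fifth strongest fragment of at least three residues. Record each reference there, with its energy stated.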